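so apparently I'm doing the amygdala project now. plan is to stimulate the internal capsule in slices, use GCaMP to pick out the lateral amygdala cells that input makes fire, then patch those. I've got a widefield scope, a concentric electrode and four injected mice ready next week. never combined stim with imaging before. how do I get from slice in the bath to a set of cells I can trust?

Place the electrode in the internal capsule, medial to the lateral amygdala, at 30 to 32 °C. Image at 20 Hz or faster, recording frame and stimulus triggers together. Step 0.1 ms pulses from 20 to 300 µA, 20 seconds apart, until a few somata appear in a response minus baseline image.

Run twenty trials, subtract surrounding neuropil, and keep cells responding immediately on most. If nothing lights up, try three pulses at 50 Hz. If everything does, lower the current. Should that leave no reliable responders, network bursts may be starting below the threshold for direct spiking, so restore the current and use 4 mM calcium and 4 mM magnesium, checking that the early field potential survives.

Record cell-attached first to confirm spikes, then break in and look for short, fixed-latency EPSCs. Finish with 10 µM NBQX and 50 µM D-APV, excluding cells that still fire as directly stimulated. Budget the first mouse for finding settings.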